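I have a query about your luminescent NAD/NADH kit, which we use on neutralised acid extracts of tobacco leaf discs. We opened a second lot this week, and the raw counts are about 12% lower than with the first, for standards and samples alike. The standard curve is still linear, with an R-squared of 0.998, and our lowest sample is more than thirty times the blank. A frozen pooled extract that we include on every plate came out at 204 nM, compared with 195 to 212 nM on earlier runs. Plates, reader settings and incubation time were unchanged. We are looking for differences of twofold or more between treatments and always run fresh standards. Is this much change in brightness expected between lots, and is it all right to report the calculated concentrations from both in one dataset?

Yes, a 12% change in brightness is unremarkable between lots of an enzyme-based luminescent reagent, and you can report the concentrations together. Standards and samples shifted equally, so your fresh curve cancels the difference. Your pooled extract confirms this in the real sample matrix, since 204 nM sits in the middle of its earlier range. You also have ample signal above the blank for detecting twofold changes.

There is no need for a correction factor or repeat runs. Keep calculating each plate from its own standards, record the lot numbers, and carry on including the pooled extract. In your methods, you can simply state that two lots were used and that a shared control read 195 to 212 nM across both.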